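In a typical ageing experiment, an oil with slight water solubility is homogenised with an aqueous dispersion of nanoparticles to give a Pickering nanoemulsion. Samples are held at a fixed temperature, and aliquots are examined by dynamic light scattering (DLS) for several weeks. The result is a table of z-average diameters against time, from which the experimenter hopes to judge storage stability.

Judge stability from the whole size distribution, particularly its width, measured by analytical centrifugation. The reasoning follows from how each signal arises.

In DLS, each size class contributes a decay rate Γᵢ, inversely proportional to its diameter dᵢ. The field correlation function is their sum, g(τ) = Σwᵢexp(−Γᵢτ), where wᵢ is the fraction of scattered intensity and τ the delay. Its initial slope gives the z-average, 1/Σ(wᵢ/dᵢ). Many distributions share one such average, so holding it constant does not fix the width. Width enters through the curvature of ln g, reported as polydispersity, which can rise while the z-average stays flat. This shows that hidden coarsening is possible, although its actual cause in these emulsions remains unresolved.

Centrifugation instead separates the classes by creaming velocity v. Stokes' law gives d = √[18ηv/(Δρa)], with aqueous viscosity η, density difference Δρ and centrifugal acceleration a.

Accordingly, collect volume-weighted distributions initially and at weekly intervals. Count growth in standard deviation, mean or coarse population as ageing when it exceeds the variation among replicates. Flat z-averages alone leave the question open.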